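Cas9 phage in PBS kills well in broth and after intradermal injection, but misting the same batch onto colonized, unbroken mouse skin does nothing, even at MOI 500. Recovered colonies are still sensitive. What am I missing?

My best bet is drying. PBS mist dries within minutes, and even after the phage adsorb, the bacteria probably need hours of moisture for Cas9 to be expressed and kill. Apply the phage in a hydrogel before raising the dose. Mist also beads, while many bacteria sit in follicles and under scales, so the nominal MOI means little. Spraying may damage the particles too, and slow-growing surface cells may express Cas9 poorly.

Collect some mist and compare its functional titer with the stock. Then compare misting with the same dose pipetted on under a non-absorbent occlusive dressing, in PBS or preservative-free 1.5% hydroxyethylcellulose, with non-targeting controls in each vehicle. Keep the site moist for at least as long as killing takes in broth. If wet contact restores killing, use that and dose daily.

If it doesn't, treat freshly recovered skin bacteria in buffer and in broth. Killing only in broth points to their metabolic state, while killing in both points to access, provided the site stayed moist. Wash samples before plating to limit killing by carried-over particles.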